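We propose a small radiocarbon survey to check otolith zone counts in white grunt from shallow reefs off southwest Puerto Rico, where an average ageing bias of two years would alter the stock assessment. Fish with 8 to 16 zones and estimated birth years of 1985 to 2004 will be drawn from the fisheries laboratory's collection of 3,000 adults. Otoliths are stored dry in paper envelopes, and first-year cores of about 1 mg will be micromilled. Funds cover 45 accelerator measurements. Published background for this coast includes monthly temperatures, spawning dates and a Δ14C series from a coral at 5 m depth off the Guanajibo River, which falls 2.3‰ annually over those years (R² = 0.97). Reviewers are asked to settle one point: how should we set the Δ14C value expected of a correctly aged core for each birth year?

The convenient choice is to read expected values from the coral, but at 2.3‰ per year, a two-year ageing bias amounts to only 4.6‰. Any offset of that size between coral and otolith cores could create or conceal the effect. The high R² shows a steady decline at the coral's site and says nothing about such an offset.

Fractionation between the two carbonates is removed by the δ13C normalization in Δ14C, and dry storage should not alter a milled core. Spawning dates can place first-year growth to within months. Carbon source is harder to dismiss. The coral grew off a river, which can deliver carbon from old limestone or recent soils, whereas young grunts occupy seagrass and reef nurseries and take part of their otolith carbon from food. An offset of several per mil is therefore a risk, of unknown sign, and the test fish cannot distinguish it from miscounting.

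Otolith edges have known dates, but they record adult habitat and diet, and a milligram from an old fish may span several years. Known-age juveniles would be ideal, but the collection holds adults. Its youngest fish offer the closest substitute, since their cores represent the same species and life stage, while their few zones leave little room for accumulated error. Assuming 4‰ scatter per core, 20 reference and 25 test cores with matching birth years would give a standard error near 1.2‰, or half a year.

Expected values should therefore come from a regression of core Δ14C on birth year in about 20 of the youngest adults from the same reefs, with the coral serving only to corroborate the slope. Before milling, capture records should be checked and test fish restricted to the birth years those references cover. Reference ages should also be checked against body length and spawning season, because a first-zone error shared by both groups would cancel unseen. Confidence in this design is fairly high, provided the cohorts overlap.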